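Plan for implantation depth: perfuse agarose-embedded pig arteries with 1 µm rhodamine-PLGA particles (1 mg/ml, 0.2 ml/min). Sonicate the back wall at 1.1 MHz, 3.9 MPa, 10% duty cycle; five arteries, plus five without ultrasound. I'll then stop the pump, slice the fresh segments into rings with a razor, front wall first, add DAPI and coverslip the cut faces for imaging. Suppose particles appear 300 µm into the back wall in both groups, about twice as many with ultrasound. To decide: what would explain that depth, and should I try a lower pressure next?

Let's start with the controls. A 1 µm particle is far too large to diffuse through intact arterial wall, and gentle perfusion won't drive it 300 µm. Damage or small side vessels could admit a few, but would give patchy deposits. We need something both groups share.

Now let's follow the razor. It crosses the front wall, passes through a lumen still holding concentrated particles, and enters the back wall, wiping them across the very face we image. Adding DAPI and a coverslip can spread them further. That can easily cover hundreds of micrometres. The twofold difference doesn't establish implantation, because ultrasound could simply leave more particles on the luminal surface for the blade to drag.

So the depth is most likely a cutting artefact, and we shouldn't lower the pressure yet. We should flush the lumen, open the artery lengthwise, freeze it, and section the back wall from outside towards the lumen with a clean blade. We can also cut an unsonicated artery the original way immediately after filling it, which should reproduce the depth. Smeared particles will follow blade direction and lie only on the cut face in confocal stacks. Once controls are clean, we can compare pressures using particles buried beneath that face.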